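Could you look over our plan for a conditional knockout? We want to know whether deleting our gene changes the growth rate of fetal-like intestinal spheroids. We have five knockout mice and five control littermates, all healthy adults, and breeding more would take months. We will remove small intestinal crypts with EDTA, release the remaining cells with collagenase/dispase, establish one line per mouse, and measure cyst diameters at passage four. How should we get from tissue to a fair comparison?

The natural first move is to embed each pellet in Matrigel domes. Expect that to leave you only one or two lines per genotype, with chance failures that could look like a knockout phenotype. Your growth comparison depends above all on letting these cells attach before they are enclosed.

Use 24-well plates with 150–200 µL Matrigel already solidified in each well. Pipette on the washed cells in 250 µL EGF/Noggin/R-spondin medium, with no gel in the suspension. After an hour at 37°C in 5% CO2, carefully aspirate and seal the adherent cells under 100–150 µL Matrigel. Once it firms, add 500 µL of that medium containing 10 µM Y-27632. Move to basal medium at 48 hours.

Most or all controls should give lines. Because the approach has had little independent testing, practise on spare wild-type mice, and check attachment first if any fail.

Passage in standard domes every four to six days. Measure diameters once mesenchyme is gone, using equal seeding densities and treating each mouse as one replicate.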